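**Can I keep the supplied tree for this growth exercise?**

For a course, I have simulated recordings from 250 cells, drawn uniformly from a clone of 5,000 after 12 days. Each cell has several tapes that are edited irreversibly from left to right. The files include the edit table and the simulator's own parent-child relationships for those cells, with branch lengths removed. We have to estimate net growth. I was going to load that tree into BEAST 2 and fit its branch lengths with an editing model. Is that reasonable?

**Best answer**

Fix the topology to the one supplied, as you planned. It is the simulator's actual genealogy, so every cell is in the right place.

Dating a frozen tree becomes risky when the tree was guessed from the edits by clustering, such as UPGMA. Growth can then come out more than twice too high, possibly because misplaced cells force almost unedited ancestors and crowd divisions near the start. That calls for inferring topology and times together, or simply rescaling the clustering tree. Your tree has no such mistakes for a search to repair.

Here is the whole procedure.

1. Load the edits and tree, check that the cell labels match, and put all tips at the harvest time.
2. Give the tree valid starting branch lengths, with its root younger than 12 days. Disable moves that change topology, and keep those that change node times.
3. Use a sequential editing model such as SciPhy, with a rate for each tape and unequal insertion probabilities.
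4. Choose a birth-death-sampling prior and fix its origin at 12 days. The origin is the start of the founder's lineage, which precedes the first split.
5. Set the sampling fraction to 250/5,000 = 0.05. With real cells, uneven capture and filtering may make the counted fraction misleading, so you would estimate it. Your draw was uniform from an exact total.
6. Run at least two chains, discard burn-in, and confirm that they mix well and agree.
7. Calculate r = birth rate − death rate for each posterior draw, and report the median and 95% interval.
8. Compare exp(12r) with 5,000, and check that ln(2)/r is a sensible doubling time. Expect only rough agreement in size, because chance events early in a clone's life have lasting effects.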